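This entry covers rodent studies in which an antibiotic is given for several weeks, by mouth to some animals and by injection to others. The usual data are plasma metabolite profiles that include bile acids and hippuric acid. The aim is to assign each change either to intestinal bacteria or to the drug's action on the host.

1. Treat injected animals as possibly gut-exposed. Even renally cleared vancomycin can produce an oral-like metabolite pattern when given intraperitoneally for weeks.
2. Match a vehicle to each route, standardize fasting and bleed times, and sample repeatedly. Size groups from a pilot, because cholic acid can vary a thousandfold among controls.
3. Measure fecal drug and microbiota in every arm. These expectations rest on limited rat evidence, without direct confirmation of gut delivery.
4. Model log10(value / concurrent untreated median), with treatment and day fixed and animal random, since repeat bleeds are correlated. Contrast each arm with its vehicle.
5. Read markers separately. Hippuric acid falls across antibiotics and routes. Elevated taurine-conjugated primary bile acids are more selective for gut exposure, but may be missing after injected vancomycin.
6. Cluster the t-values of responsive metabolites by Ward's method. Never subtract an injected arm that joins the oral arms and repeatedly loses several secondary bile acids, as this could understate the bacterial contribution.
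7. Check kidney injury markers, because nephrotoxicity can also alter hippuric acid.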